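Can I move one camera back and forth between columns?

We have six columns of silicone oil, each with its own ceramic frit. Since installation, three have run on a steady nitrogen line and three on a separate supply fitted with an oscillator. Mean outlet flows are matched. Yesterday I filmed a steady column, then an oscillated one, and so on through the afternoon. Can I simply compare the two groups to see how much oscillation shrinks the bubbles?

Bubble sizes like yours arise at the frit's pores and depend partly on their history. In a viscous, wetting liquid, a frit that has been oscillated can keep making smaller bubbles after steady flow resumes, so switching one frit between modes understates the effect.

Your steady frits have never seen oscillation, however. Only the camera alternated, which sensibly guards against drift. Go ahead and calculate each column's number-mean diameter, average within groups, and report 1 − (oscillated mean/steady mean), treating the three columns per group as your replicates.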